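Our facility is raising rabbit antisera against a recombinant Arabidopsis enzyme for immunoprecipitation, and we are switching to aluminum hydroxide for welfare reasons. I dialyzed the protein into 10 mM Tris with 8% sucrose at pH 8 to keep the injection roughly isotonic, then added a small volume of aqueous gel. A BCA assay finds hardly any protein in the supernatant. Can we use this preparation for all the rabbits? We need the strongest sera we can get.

Your tonicity comes almost entirely from sucrose, which contributes no ions. Calculate half the sum of each ion's concentration times its squared charge, and your ionic strength is only about 5 mM. Alum prepared this way can be a weak adjuvant even when the supernatant is empty.

I would reformulate to 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, counting the water that arrives with the gel. Confirm that the enzyme stays soluble and folded, then repeat the BCA assay. Finding a quarter of it unbound is no reason to go back, although finding most of it unbound needs attention. Mix and hold each preparation identically, and watch for changes in settling.

The benefit of salt rests on limited mouse evidence, so let rabbit sera decide. If numbers permit, compare both buffers at equal aluminum, ideally over three antigen doses spanning a hundredfold range. Otherwise, use the salted version. Test preimmune serum and bleeds after each injection by ELISA and immunoprecipitation, and judge the formulation on those results.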